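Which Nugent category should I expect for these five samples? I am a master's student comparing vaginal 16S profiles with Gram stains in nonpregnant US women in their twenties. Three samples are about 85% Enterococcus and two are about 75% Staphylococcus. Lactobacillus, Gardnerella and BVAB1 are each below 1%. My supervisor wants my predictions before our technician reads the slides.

Predict from how each community type scores on real smears, which means 0–3 for both of yours. The scoring rules suggest 4–6, because absent lactobacilli contribute four points and cocci contribute nothing, but scarce Lactobacillus reads do not reliably produce that result.

Group the samples provisionally by dominant genus, record your predictions, and compare each group with the technician's blinded scores. On mismatched slides, recount rods and cocci separately. Data on these communities are limited, so individual slides may score higher. Do not interpret a low score as proof that lactobacilli dominate.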